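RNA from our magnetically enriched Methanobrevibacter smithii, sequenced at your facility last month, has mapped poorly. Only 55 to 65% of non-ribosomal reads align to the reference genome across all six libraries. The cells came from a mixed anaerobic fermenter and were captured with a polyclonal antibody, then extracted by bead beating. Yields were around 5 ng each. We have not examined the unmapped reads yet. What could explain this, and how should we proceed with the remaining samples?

The likeliest explanation is RNA from other fermenter organisms, carried through in aggregates or bound by the polyclonal antibody. Please hold the remaining samples until the unmapped reads have been classified, which should take about a day.

Run FastQC and Kraken2 on those reads, then assemble them and search the most abundant contigs with BLAST. Fermenter bacteria or other methanogens would confirm carryover. Hits mainly to Methanobrevibacter would suggest that your population differs from the reference, in which case use a closer genome or an assembly from fermenter DNA. Adapters, very short inserts, human reads or typical reagent contaminants would point to the low input, and call for trimming and local alignment now, with more material next time.

If carryover is confirmed, disperse samples gently before capture, block with RNase-free BSA, titrate the antibody down and add two cold washes with a tube change. If one organism dominates and binds the antibody on its own, adsorb the antibody against it. Keep handling brief and anoxic, since expression can shift during capture. Trial this on one or two samples alongside a no-antibody control and an extraction blank, checking purity by qPCR. For samples already extracted, sequencing about 1.7 times deeper compensates for the loss.

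Cells stuck to M. smithii itself may resist washing. Trypsin-EDTA (0.25%, 15 minutes at 37 °C) between bead binding and separation might release them, but could alter expression and would need checks of recovery and RNA quality, so I'd sequence deeper in that case too.

The six existing libraries are probably usable. Remap them against M. smithii and the main contaminants together to limit misassignment, and treat any protocol change as a batch effect.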